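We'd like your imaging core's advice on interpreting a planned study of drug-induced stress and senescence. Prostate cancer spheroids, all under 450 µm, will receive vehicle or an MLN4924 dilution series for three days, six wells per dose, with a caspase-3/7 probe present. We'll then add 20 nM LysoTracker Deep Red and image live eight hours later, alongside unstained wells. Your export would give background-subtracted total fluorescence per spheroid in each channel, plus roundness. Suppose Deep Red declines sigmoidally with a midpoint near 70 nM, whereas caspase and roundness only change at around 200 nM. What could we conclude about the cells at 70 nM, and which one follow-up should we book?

Total Deep Red per spheroid is roughly the number of stained cells multiplied by the signal per cell, and three days of MLN4924 could change both. Vehicle spheroids will keep growing throughout. A dose that merely slows division will leave a smaller spheroid, which can be just as round, show no additional caspase signal and contain less dye. Roundness carries no size information, so this export can't separate that outcome from a loss of lysosomal staining.

The direction matters too. Senescent cells usually expand their lysosomal compartment, so I'd expect them to be brighter individually. Yet a third as many cells, each twice as bright, would still give a falling total. The curve is compatible with senescence, ordinary growth inhibition or reduced lysosomal acidity.

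Could the optics explain it? Unstained wells address autofluorescence, and eight hours of loading in spheroids under 450 µm makes poor penetration a lesser worry. Attenuation with depth remains, but should preferentially dim the larger spheroids, flattening the decline. Six wells per dose should define the curve reasonably, without resolving its meaning.

The caspase total has the same dependence on size. An unchanged signal from fewer cells could conceal more apoptosis per cell, so I can't even call 70 nM a dose that stresses without killing. It is simply the midpoint for loss of total LysoTracker signal, most plausibly because there are fewer cells. Areas from the existing images would help, but this drug can enlarge cells through DNA re-replication, making size an imperfect substitute for a count.

The follow-up I'd book is one flow cytometry session on matched, dissociated spheroids across the dose series, measuring absolute viable cell counts and Deep Red per live cell. If counts fall while brightness holds, the curve reflects cell number. If the cells dim, there is a real change in their acidic compartments. If they are fewer and brighter, I would report growth inhibition with lysosomal expansion, consistent with senescence but short of demonstrating durable arrest.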